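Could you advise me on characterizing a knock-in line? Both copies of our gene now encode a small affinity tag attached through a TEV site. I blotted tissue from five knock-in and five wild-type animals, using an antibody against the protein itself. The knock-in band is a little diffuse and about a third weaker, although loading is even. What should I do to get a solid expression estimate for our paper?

Most people would add animals and widen the densitometry boxes. Neither shows that the two forms are detected equally. Even small tags can spread a band and make normal expression look significantly low, so measure again with the tag cut off.

1. Check that your antibody binds the portion left after cleavage.
2. Make unheated lysates free of SDS and cysteine-alkylating inhibitors.
3. Incubate half of each lysate with TEV and half without, including the wild types. Try one part enzyme per fifty parts protein by mass, with 1 mM DTT at pH 8, for an hour at 30°C.
4. Increase enzyme or time until the protein loses its tag signal and runs as one band near wild type.
5. Denature, run everything together, and normalize whole band regions to loading.
6. Divide mean knock-in by mean wild-type signal for each treatment, with confidence intervals across animals.

Publish the cleaved ratio, after checking that TEV did not alter wild-type signal and that immunostaining agrees. Some tags do lower expression, and a ratio that stays low would point to that.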